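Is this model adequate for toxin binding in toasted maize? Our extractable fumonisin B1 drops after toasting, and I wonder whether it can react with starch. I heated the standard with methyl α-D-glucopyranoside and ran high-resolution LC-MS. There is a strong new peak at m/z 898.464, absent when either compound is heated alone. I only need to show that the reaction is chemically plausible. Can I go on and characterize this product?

Yes, go ahead. Methyl glucoside is known to mislead when the toxin is citrinin, which it can consume while yielding scarcely any identifiable conjugate. In that case you would heat real starch, digest it with α-amylase, and look for products missing both water and CO₂. You have fumonisin B1, however, and that failure should not be carried over to it. The glucoside is an established model for your compound, and it has given you a clear product.

Use the ordinary condensation calculation. Protonated fumonisin B1 is 722.396, and adding methyl glucoside (194.079) and subtracting water (18.011) gives 898.464. That matches your peak without any CO₂ loss.

Confirm that the unrounded mass agrees within 5 ppm, repeat the heating in independent vials, and acquire product-ion spectra. Look for loss of the sugar and for fragments shared with your fumonisin standard. If you need the attachment site, isolate enough for NMR. Report the result as evidence that binding to carbohydrate is plausible, leaving the amount bound in toasted maize as a separate question.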